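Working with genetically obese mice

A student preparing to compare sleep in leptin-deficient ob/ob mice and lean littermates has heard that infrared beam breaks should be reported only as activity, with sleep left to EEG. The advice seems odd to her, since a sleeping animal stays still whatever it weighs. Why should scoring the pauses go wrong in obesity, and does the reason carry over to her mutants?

The failure is established, but its cause is unsettled. In male C57BL/6J mice with diet-induced obesity, scoring 40-second pauses fails to recover the hour or two of additional daily sleep seen by EEG. Nearby cutoffs do no better, although the rule works in healthy lean animals.

There are three candidate explanations. A wider body may interrupt beams with less movement. Diet may act on sleep separately from activity. Or sparse beam cages may alter sleep itself, leaving no excess to detect. EEG with EMG measures sleep correctly under all three, because it reads brain and muscle state and so separates sleep from quiet wakefulness.

Genetic obesity lies outside the conditions in which the failure is known, so pause-based sleep estimates in ob/ob mice should be treated as unvalidated. In particular, similar scores in mutants and littermates would not show that they sleep alike.

The student should house both genotypes identically, compare their daily sleep by EEG/EMG, and present the beam counts as locomotor activity for the light phase, the dark phase and the whole day.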